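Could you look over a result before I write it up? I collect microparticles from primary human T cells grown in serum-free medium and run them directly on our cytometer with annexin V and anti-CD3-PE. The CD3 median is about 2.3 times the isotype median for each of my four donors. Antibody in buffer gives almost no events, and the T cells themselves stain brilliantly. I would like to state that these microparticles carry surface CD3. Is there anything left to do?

Yes. You need to see what that antibody does on microparticles that have no CD3. Antibodies can stick to particles lacking their target, and an isotype need not stick equally, so background alone can double the fluorescence. Your buffer tube has no particles to stick to, the same background can recur in every donor, and bright cells do not establish what their particles carry.

1. Choose negative cells, preferably both B cells and monocytes, and confirm that they lack CD3. Prepare their microparticles with your exact serum-free culture, spin and storage procedure. Make several independent preparations so that you know how much they vary.

2. Include a positive control, such as platelet microparticles stained for CD41.

3. Filter and titrate the anti-CD3. Stain equal amounts of test and negative particles with the same clone, fluorochrome and concentration, and acquire them at the same settings.

4. Examine annexin V-positive and annexin V-negative events separately. Lyse an aliquot with 0.05% Triton to distinguish vesicles from protein complexes. Lysis cannot establish specificity, because a nonspecifically stained vesicle dissolves too.

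5. Within each gate, calculate specific signal as anti-CD3 fluorescence on T cell particles minus anti-CD3 fluorescence on negative particles. This comparison decides your claim. Report detection only if the difference consistently exceeds the variation among negative preparations, since no ratio to isotype serves as a cutoff.

6. If the difference is weak, or central to the paper, check it by immunogold electron microscopy.

Should the B cell and monocyte particles shift as far as yours, write that no specific CD3 staining was detected. That would not prove absence, because cytometers miss small or dim vesicles, and exosomes or particles from activated cells may differ. The evidence for this background in microparticles comes from one laboratory, so let your own negative preparations tell you how large it is for your clone.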